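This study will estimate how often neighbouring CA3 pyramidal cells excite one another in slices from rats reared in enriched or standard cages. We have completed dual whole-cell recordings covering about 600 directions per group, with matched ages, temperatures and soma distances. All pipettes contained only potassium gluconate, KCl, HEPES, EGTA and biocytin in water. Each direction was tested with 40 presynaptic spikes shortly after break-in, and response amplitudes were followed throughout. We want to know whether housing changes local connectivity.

We will estimate connectivity in the usual way, dividing detected connections by tested directions in each housing group. We will report both proportions and their ratio, with 95% intervals obtained by resampling whole animals within groups. Connections will be scored blind to housing, using the same latency and amplitude criteria throughout.

Such proportions can be misleading when pipettes contain ATP and GTP. Solution expelled during the approach may then suppress CA3 excitatory transmission, making connected cells appear unconnected even in excellent recordings. That situation calls for an interleaved comparison with nucleotide-free solution before a low rate is interpreted. Our pipettes contained neither nucleotide, so this source of masking is absent, and no additional solution group or adjustment is needed.

We will inspect the amplitude records for rundown and state the internal solution in the methods. As in any slice study, very weak connections and those with severed axons may be missed. The estimates will therefore describe detectable local connectivity in slices, and the housing comparison will proceed as designed.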